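Brief formalin fixation is meant to firm a rat's eye so that its layers separate cleanly for drug measurement. I would have expected the bath to strip out the drug, but pigmented eyes lose surprisingly little, for reasons not established. My note from this reading is that a drastic treatment can leave the thing being measured largely in place.

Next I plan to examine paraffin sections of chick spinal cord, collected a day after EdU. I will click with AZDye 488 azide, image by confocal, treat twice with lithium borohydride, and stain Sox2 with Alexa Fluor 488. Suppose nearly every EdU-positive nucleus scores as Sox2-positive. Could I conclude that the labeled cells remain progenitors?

Borohydride is my formalin, and the clicked dye is my drug, though I have no grounds for a shared mechanism. Survival helps the pharmacologist, whereas I need the signal gone. In mouse paraffin sections, clicked AZDye 488 remains bright after two treatments, unlike Alexa Fluor 488 on antibodies. If that holds in chick, even labeled neurons would pass as progenitors, so the result alone would establish nothing about fate.

An adjacent section processed without Sox2 antibody should show how many EdU-positive nuclei cross my threshold falsely. For the real measurement, I will move Sox2 to far-red and keep green for EdU. If Sox2 must be green, I will image it first, bleach, confirm its loss and then click, which prior borohydride should not hinder.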